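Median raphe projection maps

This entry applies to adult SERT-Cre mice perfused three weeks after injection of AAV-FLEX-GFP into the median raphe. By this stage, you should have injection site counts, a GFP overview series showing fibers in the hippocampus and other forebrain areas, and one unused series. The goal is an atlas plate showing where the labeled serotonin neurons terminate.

1. Label every candidate target for GFP, serotonin transporter and serotonin. FLEX can leak into non-serotonergic neurons, and good injection site counts cannot vouch for distant axons.
2. Acquire 63×/1.4 confocal stacks. Require either serotonergic marker to track each GFP fiber through adjacent planes, because unrelated axons cross by chance.
3. Calculate the colabeled fraction of GFP length per target and animal, since FLEX leak is poorly quantified.
4. Draw only verified fields on the plate, because converging stray axons could mimic a target. Record GFP-only fibers as unconfirmed, as genuine ones may stain weakly.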